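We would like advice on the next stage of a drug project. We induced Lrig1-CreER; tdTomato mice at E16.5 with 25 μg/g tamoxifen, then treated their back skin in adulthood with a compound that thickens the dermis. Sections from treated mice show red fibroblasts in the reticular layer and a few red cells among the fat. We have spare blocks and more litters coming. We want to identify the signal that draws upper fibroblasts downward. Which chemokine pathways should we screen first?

Hold the screen until you know that the compound changed the distribution. Efficient E16.5 induction can produce your pattern without any treatment.

1. Establish efficiency in an untreated pilot litter, because the dose cannot tell you how much recombination occurred. Sparse induction labels mainly arrector pili and dermal papilla.

2. Set the right baseline. With efficient induction, expect those structures and papillary dermis to be positive, along with abundant dermal sheath cells and some reticular fibroblasts. The adipocyte layer should be mostly negative, with occasional labelled Sca1+ cells. The cause of this reach is unresolved, and the evidence is thin, particularly for young skin, so measure your own reticular baseline.

3. Compare treated mice with identically induced, vehicle-treated mice. This comparison matters most for your decision. Include uninduced animals to assess leakiness, and exclude nobody for having reticular label.

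4. For every animal and compartment, calculate labelled fraction = tdTomato+ PDGFRα+ cells / all PDGFRα+ cells. Keep sheath cells apart from fibroblasts between follicles, or deep follicles could mimic invasion. Tally mature adipocytes apart from neighbouring stroma, since perturbations such as TGF-β inhibition can yield labelled adipocytes.

5. Identify deep cells using Sca1. Dlk1 protein is gone in adults, and CD26, although papillary in neonates, marks most adult reticular fibroblasts.

6. Match hair cycle stage between groups. Cells currently expressing Lrig1 are scarce in telogen but approach half of fibroblasts in anagen.

7. Because your claim depends on distinguishing lineages, add a Dlk1-CreER trace induced at E16.5. In control adult telogen skin, its label should remain in the lower dermis.

If the reticular fraction rises beyond the variation among vehicle animals, there is an effect to pursue, although local proliferation could explain it as well as migration. If the groups are similar, these sections give you no reason to screen chemokines.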